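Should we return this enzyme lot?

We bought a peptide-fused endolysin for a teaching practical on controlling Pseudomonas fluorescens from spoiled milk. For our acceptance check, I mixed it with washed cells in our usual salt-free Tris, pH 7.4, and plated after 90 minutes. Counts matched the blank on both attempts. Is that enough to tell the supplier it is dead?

Not yet, because both attempts shared a buffer. Some fusions fail there but kill well after a switch to HEPES at unchanged pH, or a small rise in Tris pH. Only testing will show whether yours does.

Prepare both buffers at 20 mM, each at pH 7.4 and 8.0, with separate storage-buffer blanks. At a temperature your strain tolerates, sample at 0, 1, 3, 6 and 12 hours, neutralize, and plate. Calculate log10(blank CFU/treated CFU) for each pair whose blank survives. If nothing kills, send the supplier that table.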